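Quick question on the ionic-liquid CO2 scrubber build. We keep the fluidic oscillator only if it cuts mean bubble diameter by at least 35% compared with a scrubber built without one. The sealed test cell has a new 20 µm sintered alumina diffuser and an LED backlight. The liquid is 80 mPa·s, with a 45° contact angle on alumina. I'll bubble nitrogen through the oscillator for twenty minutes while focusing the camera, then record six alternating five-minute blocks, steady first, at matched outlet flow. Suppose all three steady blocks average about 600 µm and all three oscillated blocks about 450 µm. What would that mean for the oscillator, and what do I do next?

A fall from 600 to 450 µm is 25%. For 450 µm to pass, the baseline must be at least 692 µm, only 15% above the measured one. Three consistent pairs make random error an unlikely explanation for that gap. A camera scale error cancels in the ratio, matched outlet flow accounts for vented gas, and a sealed cell with LED lighting leaves little room for water uptake or heating.

The weaker point is whether the steady blocks represent a scrubber built without an oscillator. All of them, including the first, follow twenty minutes of pulsing through a new diffuser. Assuming a surface tension near 40 mN/m, clearing a wetted 20 µm pore takes roughly 6 kPa. Steady flow opens the easiest paths, whereas pressure peaks can open additional, narrower ones. If these stay active, the gas is divided among more pores, and subsequent steady bubbles may be smaller.

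Would the liquid erase that history? At 80 mPa·s and 45°, capillary refilling of a few millimetres of alumina takes seconds to tens of seconds, much less than a block. But that estimate assumes the gas pressure has been removed. During bubbling, the opposing pressure remains comparable to the capillary suction, and keeping a path open takes less pressure than opening it. The planned sequence includes no depressurised rest. All three steady blocks could therefore agree while sharing a benefit from the oscillator, and alternation would not reveal it.

Read the result as 25% on an already pulsed diffuser, and don't reject the oscillator yet. Carryover is a credible risk, though I cannot say it closes the gap. Next, measure an identical fresh diffuser after twenty minutes of steady-only nitrogen at the same outlet flow, then oscillate it. Keep the oscillator only if diameter falls at least 35% from that never-pulsed baseline.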